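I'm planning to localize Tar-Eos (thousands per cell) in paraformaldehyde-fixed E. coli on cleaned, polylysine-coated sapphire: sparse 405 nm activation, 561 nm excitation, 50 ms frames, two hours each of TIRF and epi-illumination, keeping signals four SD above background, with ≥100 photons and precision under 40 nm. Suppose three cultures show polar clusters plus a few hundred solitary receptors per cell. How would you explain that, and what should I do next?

Solitary spots are more vulnerable to false detection than clusters, because one stray event can create a whole receptor. Four hours gives 288,000 frames, so a four SD threshold alone could pass roughly hundreds of noise peaks per cell. However, your events must also contain 100 photons and fit a spot with good precision. With the low background usual for this imaging, those requirements should reject nearly all single-pixel fluctuations.

Real fluorescent impurities can pass those cuts. To explain your result, though, they would need a density of roughly 100 or more per square micrometre over a cell's footprint. Surface contamination at that level would visibly pepper the surrounding sapphire, which is unlikely after cleaning. Bare substrate is an imperfect blank because it lacks fixed cell material, and TIRF background will not cancel epi background because the illuminated depths differ. Still, paraformaldehyde-fixed E. coli has little autofluorescence under 561 nm excitation, so I would expect these differences to add a small number of Eos-like events, well short of hundreds.

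Counting is also imperfect. Blinking can make one molecule look like a small cluster, while undetected Eos and any untagged receptors can make a small group look solitary. Since Tar forms dimers that assemble into trimers, a solitary detection need not be a monomer. This affects the count, but would not turn large arrays into widely scattered spots.

The likeliest explanation is a real population of dispersed Tar alongside the polar arrays, consistent with receptors inserting along the membrane and diffusing until they join or nucleate clusters. Next, image identically fixed Eos-free cells with the same illumination sequence to quantify the small false-positive contribution. Then merge repeated blinks, check that solitary spots follow the membrane, and measure cluster size against distance from the poles.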